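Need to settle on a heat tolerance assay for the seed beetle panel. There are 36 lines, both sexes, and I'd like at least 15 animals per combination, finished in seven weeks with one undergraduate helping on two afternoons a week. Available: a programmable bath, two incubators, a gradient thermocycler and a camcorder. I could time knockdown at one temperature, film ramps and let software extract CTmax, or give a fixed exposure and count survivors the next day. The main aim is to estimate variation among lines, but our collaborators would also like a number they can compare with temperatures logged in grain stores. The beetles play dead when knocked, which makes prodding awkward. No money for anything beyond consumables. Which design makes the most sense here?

I'd film ramps in the programmable bath. Your 1,080 beetles fit into 30 runs of 36, or six runs a week for five weeks, leaving a week each for piloting and repeats. Every beetle gives a temperature, and nobody has to prod anything.

Put them singly in small sealed tubes against a white background, settle them for ten minutes, then ramp from 30 °C at 0.25 °C/min until all have stopped, allowing up to 55 °C. Score the last movement, so playing dead early on doesn't matter. Keep a thermometer reading from a dummy tube in shot, and check the software against about 30 beetles by eye. Bubbles or flicker can register as movement after coma and inflate CTmax, so set the noise threshold from dead beetles filmed through a whole ramp, and review any endpoint well after a beetle's activity collapses.

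Include one beetle per line in every run, balancing sexes and randomising positions, then fit line and run as random effects. Standardise age and rearing density, and have the undergraduate collect emerging adults and weigh them.

CTmax will overestimate what beetles tolerate for hours in grain. For your collaborators, add next-day survival of pooled beetles at four or five temperatures and three durations in the thermocycler, with the heated lid off, giving an LT50 for each duration.

Knockdown at one temperature is the better choice if the pilot ramps barely separate lines, since it often spreads them out more. It needs its own threshold and check by eye, as missed twitches may make those endpoints early. If tracking fails, use fixed-exposure survival, but expect to need more than 15 per combination.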